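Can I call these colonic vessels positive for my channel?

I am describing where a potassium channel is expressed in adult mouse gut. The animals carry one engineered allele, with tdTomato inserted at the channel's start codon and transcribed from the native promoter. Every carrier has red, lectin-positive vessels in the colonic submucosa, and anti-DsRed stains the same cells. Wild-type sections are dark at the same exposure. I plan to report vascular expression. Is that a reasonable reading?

Best answer: Yes, it is. Red gut vessels deserve suspicion when they come from a Flp driver crossed to Ai65F. That reporter carries its own promoter ahead of a stop cassette, and it can produce tdTomato in gut, bladder and tracheal vessels with no Flp present. The evidence is limited, but anyone using it should examine the same organs in reporter-only mice before proposing present or past expression. Such crosses can also capture most expressing cells in one tissue and few in another.

Your tdTomato is transcribed from the channel's own promoter. There is no separate reporter promoter, stop cassette or recombination step, so that source of background is absent. Wild-type tissue is the appropriate negative control, and yours argues against autofluorescence.

Go ahead and report that the knock-in reporter is expressed in submucosal vessels. Show carrier and wild-type images together, and use endothelial and mural markers if you want to name the cell type. As with any new allele, in situ hybridization is a useful confirmation that fluorescence follows the native transcript.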